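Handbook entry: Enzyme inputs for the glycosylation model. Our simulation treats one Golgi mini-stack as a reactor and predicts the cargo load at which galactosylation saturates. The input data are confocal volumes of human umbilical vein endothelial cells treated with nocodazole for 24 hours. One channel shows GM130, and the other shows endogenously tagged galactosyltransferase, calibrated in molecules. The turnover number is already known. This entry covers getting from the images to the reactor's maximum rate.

The maximum rate scales with enzyme copies per mini-stack. About half the puncta in these cells may be stable pairs, so using the average punctum would inflate capacity roughly 1.5-fold.

1. Deconvolve and segment GM130, leaving touching pairs joined. This keeps enzyme abundance from determining the outlines.
2. Establish the single-stack length l, ideally by electron microscopy, because every count depends on it. Start from 0.6 μm.
3. Give each object of length L a count n = max(1, round(L/l)), since size filters and watershed splitting can miss pairs. Inspect counts above two for crowding.
4. For each cell, divide summed background-corrected enzyme copies by summed n over the same objects. Multiply by the turnover number to obtain the rate for one reactor.
5. Record the paired fraction and confirm some pairs by super-resolution, because findings differ between laboratories.
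6. Check that pairs carry about twice the signal of singles, since the calculation assumes equal content per stack. Otherwise, review the assignments and report the classes separately.
7. Vary l and the threshold, then rerun the simulation to see how far the saturation point moves.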